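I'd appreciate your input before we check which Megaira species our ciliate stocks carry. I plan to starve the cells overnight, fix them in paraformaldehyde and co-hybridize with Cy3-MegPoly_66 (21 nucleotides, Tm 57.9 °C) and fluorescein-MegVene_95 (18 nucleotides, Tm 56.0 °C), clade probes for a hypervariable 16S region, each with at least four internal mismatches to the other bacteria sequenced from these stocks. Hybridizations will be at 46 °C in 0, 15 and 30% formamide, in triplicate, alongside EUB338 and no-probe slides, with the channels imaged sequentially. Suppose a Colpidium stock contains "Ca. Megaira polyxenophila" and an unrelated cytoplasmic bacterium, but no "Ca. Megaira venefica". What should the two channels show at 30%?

My first question is whether MegVene_95 could bind the polyxenophila ribosomes, or whether either probe could label the unrelated bacterium, making a second Megaira species appear. That would need a mismatched duplex to remain stable at 46 °C in 30% formamide. With one mismatch, especially near an end, I would take that seriously. Four or more internal mismatches in only 18 or 21 nucleotides are heavily destabilizing, so I expect negligible cross-binding under these conditions.

Could the stringency also strip the correct probe? The quoted melting temperatures look close to the working temperature once I allow for formamide, but such figures usually describe DNA duplexes at modest salt. Binding to rRNA in the usual 0.9 M salt buffer is considerably more stable, and 30% is routine for probes of this length. Some dimming is possible, which the 0 and 15% slides would reveal, but complete loss is unlikely.

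I also wonder about false green signal from autofluorescence. Overnight starvation clears most food vacuole contents, the no-probe slides show what background remains, and sequential imaging limits crosstalk, so I would not expect convincing bacterial shapes from that source.

At 30%, I expect the Cy3 channel to show the "Ca. Megaira polyxenophila" cells as distinct bacteria inside the Colpidium, and the fluorescein channel to show only background comparable to the no-probe slides. The unrelated bacterium should be dark with both clade probes but visible with EUB338. I would read that as polyxenophila present and venefica not detected.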